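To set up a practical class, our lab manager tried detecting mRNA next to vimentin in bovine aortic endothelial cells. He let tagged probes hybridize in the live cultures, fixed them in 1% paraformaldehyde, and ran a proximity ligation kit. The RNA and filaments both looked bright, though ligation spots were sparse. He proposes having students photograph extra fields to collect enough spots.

Extra fields will not recover contacts missed through fixation. Paraformaldehyde can suppress vimentin ligation signal while staining stays bright, even in cytoskeletal buffer. With hybridization finished in life, he should fix for the protein, using 10 minutes of cold methanol and then 2 of acetone. This should increase spots without noticeably reducing probe signal. Because bovine cells may differ, he should compare spots per probe volume under both fixatives, with untagged-probe and disrupted-filament controls. The class should use whichever gives more specific signal while retaining RNA and filaments.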